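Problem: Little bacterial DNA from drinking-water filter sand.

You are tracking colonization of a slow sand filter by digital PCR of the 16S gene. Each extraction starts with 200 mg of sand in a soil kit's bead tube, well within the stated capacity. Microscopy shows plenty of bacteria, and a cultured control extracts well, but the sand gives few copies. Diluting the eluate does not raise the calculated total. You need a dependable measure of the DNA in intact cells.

The sand itself may be costing you DNA. Even at normal loads, solids in the bead tube can lose more intracellular DNA than their attached cells contribute, possibly through adsorption or shielding.

Try separating the cells first. Gently mix 200 mg of sand with 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Spin at 500×g for 10 minutes at 4 °C, then repeat twice with 400 µL of buffer. Spin the pooled supernatants cold at 10,000×g for 30 minutes to pellet the cells.

Returning the solids for lysis can help with soil, compost and sludge, yet nearly erase recovery from sediment. Results vary between laboratories, so test your sand. Before washing, spike replicates with distinguishable gram-positive and gram-negative cells, about 10^7 each, and wait 15 minutes. Extract pellet, sand and both together with identical buffers, then quantify unique single-copy targets.

If the combination yields less than the pellet, omit the sand or extract it separately. Compare native 16S yields and profiles too, since fresh spikes probably detach more easily than biofilm.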